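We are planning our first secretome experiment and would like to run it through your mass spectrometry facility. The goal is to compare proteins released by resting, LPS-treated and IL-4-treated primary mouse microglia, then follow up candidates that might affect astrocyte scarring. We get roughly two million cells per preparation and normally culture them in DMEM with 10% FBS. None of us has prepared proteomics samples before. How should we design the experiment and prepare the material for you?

Collect in serum-free medium, because FBS would swamp the secreted proteins. Send us one pilot preparation first to check yield.

1. Plan at least four independent preparations, each split three ways (about 600,000 cells per condition), plus a cell-free blank.
2. Treat with vehicle, 100 ng/mL LPS or 20 ng/mL IL-4 for about 18 hours in 1 mL of serum-free, phenol red-free DMEM, after three gentle washes.
3. Check viability, aiming above 90%, since dying cells leak proteins. If it drops, shorten collection to 6 to 8 hours.
4. Spin at 300 g, then 2,000 g, freeze at −80°C in low-binding tubes and send on dry ice for digestion and label-free analysis.

Keep the cell lysates for normalisation and 100 µL of each supernatant for ELISAs, as mass spectrometry can miss cytokines.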